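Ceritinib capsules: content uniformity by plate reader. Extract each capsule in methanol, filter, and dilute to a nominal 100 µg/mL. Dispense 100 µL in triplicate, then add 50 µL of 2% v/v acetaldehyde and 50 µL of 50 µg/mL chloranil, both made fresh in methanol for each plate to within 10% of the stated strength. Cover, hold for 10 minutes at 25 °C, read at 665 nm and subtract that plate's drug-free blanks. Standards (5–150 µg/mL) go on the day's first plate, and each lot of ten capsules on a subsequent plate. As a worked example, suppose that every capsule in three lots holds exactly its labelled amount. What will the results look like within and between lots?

Standards and capsules receive different reagent preparations, so a 10% strength error is harmless only if colour is insensitive to reagent amount. Ceritinib's secondary amine forms an enamine with acetaldehyde, which consumes at least one chloranil per coloured molecule.

Each well contains 10 µg of ceritinib, roughly 18 nmol. Acetaldehyde, at roughly 18 µmol, is in thousandfold excess and cannot run out. Chloranil supplies only 2.5 µg, roughly 10 nmol, enough for at most about 57 µg/mL of drug. At the nominal concentration, colour therefore follows chloranil much more than ceritinib. Its preparation error is shared within a plate but differs from the calibration plate, and drug-free blanks cannot correct it because they form no product.

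Each lot will look tightly uniform, but the identical lots will differ in absorbance by up to roughly 10% either way. The standard curve will flatten towards the top, so calculated contents may stray much further or fall beyond the curve, falsely failing good lots. Real capsule differences would also be concealed. Chloranil should be raised to a clear excess, roughly 1 mg/mL if fully dissolved, with linearity confirmed and standards included on every plate.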